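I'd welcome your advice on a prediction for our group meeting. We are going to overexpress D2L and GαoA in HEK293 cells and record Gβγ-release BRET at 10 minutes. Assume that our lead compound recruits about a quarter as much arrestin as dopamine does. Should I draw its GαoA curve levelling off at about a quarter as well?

Expect it to reach nearly dopamine's height, as even very weak agonists can in these cells. Is efficient coupling letting a small stimulus fill the readout? My best guess is yes.

Labs disagree in their results, so test the prediction on your first plate. Titrate dopamine and the weak agonist aripiprazole to about 10 µM, reading both GαoA and arrestin at 10 minutes. Matching GαoA tops mean that those heights cannot rank efficacy. For the meeting, draw a near-full curve, pending that control, and judge your lead's efficacy by its arrestin response.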